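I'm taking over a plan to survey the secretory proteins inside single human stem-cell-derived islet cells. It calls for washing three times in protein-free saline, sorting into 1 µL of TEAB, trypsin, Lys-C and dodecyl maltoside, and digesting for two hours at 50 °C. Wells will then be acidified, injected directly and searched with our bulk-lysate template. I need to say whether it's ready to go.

Carry-over of medium proteins would be everyone's first objection, but three washes should deal with it.

Reading down the ingredients, I find things that dissolve proteins and cut their backbones, but nothing that releases links between side chains. Cutting around such a link leaves a joined product, and an ordinary search, which considers one chain at a time, passes over it. Small, heavily linked proteins have the least evidence to spare.

That describes many secreted proteins, insulin among them. Their cysteine peptides could go missing, probably still in disulfides or otherwise oxidized, and I would report a narrower secretory repertoire than the cells have. The bulk template is a second obstacle if it assumes every cysteine has been alkylated.

I won't approve it yet. I want fresh dithiothreitol (DTT) in the master mix, initially at 1 mM. I needn't add an alkylation step, because these peptides never return to basic pH and acid should keep their thiols free. As soon as digestion ends, each well gets 3 µL of 0.5% TFA, to about pH 2, and stays cold. In the template, I'll set cysteine to unmodified.

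Something like 8% more proteins is possible, but other groups' results are mixed. I'll first run size-matched cells with and without DTT on one plate, in random order, with no identifications transferred between runs. If cysteine peptides increase, persist to the end of the queue and cost nothing in total identifications, DTT goes into the full survey.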